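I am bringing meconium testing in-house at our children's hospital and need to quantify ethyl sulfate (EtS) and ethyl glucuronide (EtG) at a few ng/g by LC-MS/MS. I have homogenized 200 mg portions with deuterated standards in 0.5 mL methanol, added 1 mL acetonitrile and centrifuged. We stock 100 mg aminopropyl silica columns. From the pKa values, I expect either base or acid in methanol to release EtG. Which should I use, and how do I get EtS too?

The pKa values do not tell you where the matrix goes. In methanol, both 5% ammonium hydroxide and 5% formic acid bring impurities off with EtG. Put your ammonia in acetonitrile instead, then use two acid strengths, all freshly mixed.

Condition with 1 mL each of methanol and 1% aqueous formic acid. Load your supernatant, rinse with 1 mL methanol and apply vacuum for 3 minutes.

Collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. EtG and the impurities remain on the column. Now send 1 mL of 1% formic acid in methanol and 1 mL methanol to waste. This clears impurities while sparing EtG, but is only established after the ammonia step. Dry for another 3 minutes and collect EtG in 1 mL of 3% formic acid in methanol.

Evaporate separately under nitrogen at 50 °C, since wet mixing produces signal-suppressing ammonium formate. Combine the residues in 100 µL of 0.1% aqueous formic acid.

Support comes from one laboratory, so test each fraction using spiked meconium, and calibrate in matrix.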